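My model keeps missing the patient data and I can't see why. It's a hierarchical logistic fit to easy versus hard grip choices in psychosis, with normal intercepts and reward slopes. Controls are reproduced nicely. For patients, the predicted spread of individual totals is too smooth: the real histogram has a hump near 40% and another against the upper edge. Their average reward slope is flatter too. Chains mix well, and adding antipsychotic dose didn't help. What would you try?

The upper hump is probably inflexible responders, who choose hard whatever it pays. They can be commoner among patients, though not in every sample, so count them in both groups. Normal intercepts struggle to produce two humps, and people at ceiling show little slope, which could explain the flatter average too. I'd fit a two-class mixture, with one class sensitive to reward and another choosing hard almost regardless.

First plot raw reward curves separately for each hump. If the 40% group still tracks reward, that supports the mixture. Let class probability depend on diagnosis, order the intercepts to prevent label switching, and recheck the predicted histogram. If that group is flat too, add a lapse rate for guessing.

Then check the ceiling group's calibration, since a weak maximum squeeze makes hard trials easy. If their forces look sensible, look at comprehension, repeated button pressing and symptoms.

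Even if the mixture proves unstable, report each group's proportion at ceiling, plus slopes and group contrasts at each reward with and without them. Including them can hide a high-reward deficit, while excluding them selects on the outcome.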